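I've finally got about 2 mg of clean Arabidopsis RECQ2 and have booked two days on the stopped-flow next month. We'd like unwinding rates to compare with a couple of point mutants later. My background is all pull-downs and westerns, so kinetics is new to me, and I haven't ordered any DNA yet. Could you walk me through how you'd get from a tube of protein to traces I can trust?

I'd use a fluorescence-quenched fork and get it working in a cuvette or plate reader before your booking.

- Order HPLC-purified DNA now. Start with a 20 to 25 bp duplex with 30-nucleotide poly-dT arms, since RECQ2 travels 3′ to 5′. Put fluorescein and a quencher opposite each other at the blunt end. Also order an unlabelled capture strand complementary to the quencher strand's duplex region.

- Freeze the protein in single-use aliquots at −80 °C. Anneal the fork with 20% excess quencher strand, cooling slowly from 95 °C.

- Try 25 mM Tris pH 7.5, 50 mM KCl, 2 mM magnesium chloride, 1 mM DTT and 0.1 mg/mL BSA at 25 °C. Titrate 10 to 200 nM enzyme against 10 nM fork with 1 mM ATP, confirming unwinding on a native gel.

- On day one, shoot preincubated enzyme and fork against ATP plus tenfold excess capture strand, all at twice final concentration. Excite near 490 nm with a 515 nm long-pass filter. Discard priming shots and average five traces. Include no-ATP, no-enzyme and fluorescent-strand-only controls.

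- On day two, vary enzyme and ATP, and repeat with a fresh aliquot. If the plateau stays low, try preincubating enzyme with ATP and magnesium for five minutes, then shooting against the DNA. Meeting ATP first can make a helicase more active, though RECQ2 may not respond.

Fit an exponential, allowing for any lag, and report apparent rates at saturating enzyme. If unwinding takes minutes, hand mixing will do. Save wild-type aliquots to run beside the mutants, using the same mixing order.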